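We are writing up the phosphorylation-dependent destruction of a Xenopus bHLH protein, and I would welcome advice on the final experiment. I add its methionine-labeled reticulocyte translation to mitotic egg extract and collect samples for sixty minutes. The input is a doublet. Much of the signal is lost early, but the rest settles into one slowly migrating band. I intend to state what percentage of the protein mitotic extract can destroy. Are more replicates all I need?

Replicates would preserve any bias in your input. The doublet suggests that the lysate has already phosphorylated the protein, which you can confirm with lambda phosphatase on an immunoprecipitate. Prephosphorylated molecules may reach a protected, hyperphosphorylated form sooner, making your percentage too small. That idea rests on one muscle transcription factor, so measure the effect on yours.

From a single translation, prepare an untreated sample, a plain-bead mock, and a sample incubated with alkaline phosphatase agarose for 30 minutes at 37°C. Use enough to collapse the doublet downward. Soluble enzyme is unsuitable because it would keep working in the extract. Remove beads and free methionine by passing all three through 6 kDa desalting spin columns equilibrated in 20 mM Tris-HCl, pH 7.5.

Start parallel 25°C reactions with 2 µL substrate and 18 µL extract, matching radioactivity and lysate. Calculate the percentage destroyed as 100 × (1 − final signal/initial signal), counting every band.

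If dephosphorylation postpones the slow band and increases destruction, report both values and explain the difference. If not, keep your present procedure. Then replicate across extracts.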